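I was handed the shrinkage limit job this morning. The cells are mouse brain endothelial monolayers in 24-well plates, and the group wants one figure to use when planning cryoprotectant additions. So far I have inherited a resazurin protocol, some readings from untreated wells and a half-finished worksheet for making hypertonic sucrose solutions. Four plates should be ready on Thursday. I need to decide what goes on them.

My instinct is to finish the worksheet, since sugar ought to remove water without ionic injury. But that assumes the solute makes no other difference. Sucrose can actually hurt adherent endothelium more than NaCl at the same nominal osmolality, and with one curve I would attribute all of that to volume.

I will therefore put both solutes on every plate, paired at 500 mOsm/kg intervals from 500 to 4000 in the same saline. I must work per kilogram of water and use the osmometer, because sucrose at molality m adds roughly m(1 + 0.095m) Osm/kg. Treating it as ideal would make my sugar wells too concentrated.

Each well gets a baseline reading, 15 minutes of exposure, an isotonic wash and another reading after 24 hours in culture. I will scale the final/baseline ratios to isotonic wells washed the same way.

Overlapping curves would point to shrinkage. If they split, I will recheck osmolalities and look for bare patches. Other groups' findings are mixed, so I need to see the ranking for myself. My figure will sit below the earlier decline, pending a test with the whole cryoprotectant protocol.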